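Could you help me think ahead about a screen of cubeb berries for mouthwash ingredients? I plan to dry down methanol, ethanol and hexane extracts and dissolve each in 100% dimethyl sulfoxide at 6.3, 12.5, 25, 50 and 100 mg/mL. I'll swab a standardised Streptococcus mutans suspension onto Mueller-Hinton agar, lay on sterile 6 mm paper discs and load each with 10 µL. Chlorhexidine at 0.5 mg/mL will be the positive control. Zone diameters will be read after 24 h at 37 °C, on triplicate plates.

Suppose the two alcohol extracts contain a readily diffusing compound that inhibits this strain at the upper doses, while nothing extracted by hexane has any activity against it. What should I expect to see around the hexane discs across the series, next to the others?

A clear zone tells me only that something stayed concentrated enough in the agar to stop the lawn forming. If the hexane extract is inactive, the remaining candidate on those discs is the solvent, so I first wonder whether neat dimethyl sulfoxide could clear a ring. Every disc gets about 10 µL, so that would appear as a similar halo at all five doses.

How much would it take? Inhibiting bacterial growth generally needs sustained concentrations of roughly 5 to 10% or more. In agar 4 mm deep, a circle just 10 mm across holds about 300 µL, so the whole load spread through it gives only about 3%. Dimethyl sulfoxide is small and fully miscible with water, and it keeps diffusing away over the hours the lawn needs to grow. Exposure will be briefly high beneath the paper, but I wouldn't expect a measurable ring beyond it. A solvent-only disc would document that cheaply. Residual hexane is no real concern after proper drying.

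I also need a readable lawn, because S. mutans can grow thinly on plain Mueller-Hinton agar in air. That would affect all the discs, and a distinct edge to the chlorhexidine zone will show whether growth is sufficient. If it is faint, I'd use 5% carbon dioxide and blood supplementation.

So I expect growth right up to the hexane discs at every concentration from 6.3 to 100 mg/mL, recorded as no zone, or 6 mm if the disc is included. The methanol and ethanol extracts should give zones at the upper doses, widening towards 100 mg/mL, with little or nothing at the low end. Chlorhexidine should give a clear zone. The blank hexane series would itself be good evidence that the solvent isn't responsible for the alcohol extracts' activity.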